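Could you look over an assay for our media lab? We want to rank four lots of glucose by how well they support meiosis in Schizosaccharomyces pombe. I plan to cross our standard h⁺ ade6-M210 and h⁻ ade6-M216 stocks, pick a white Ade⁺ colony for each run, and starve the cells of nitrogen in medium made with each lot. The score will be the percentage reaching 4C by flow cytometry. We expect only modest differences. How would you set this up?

Change the tester strain first. Adenine selection maintains diploidy, but cultures made your way include cells that express just one mating type and cells that mate. The former should sit at 2C, while the latter swell the higher peaks, so a shift in that mixture could look like a glucose effect. Continued switching at mat1 is the likely cause, although this is unproven. White colonies and bulk PCR cannot rule the mixture out.

1. Make prototrophic mat1-P and mat1-M parents that both carry H1Δ17, which prevents switching. Link natMX to one mat1 allele and hphMX to the other. Include different fluorescent reporters under the map3 (P) and mam1 (M) promoters.
2. Mate them on malt extract agar. A day later, streak onto yeast extract agar with nourseothricin and hygromycin, so that growth requires both alleles.
3. Pick fresh colonies, since overgrown ones can start meiosis. Inoculate minimal sporulation liquid with nitrogen and no amino acids at OD600 0.025, and grow overnight to 0.3–0.5.
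4. Split the culture four ways. Wash each portion three times in its nitrogen-free test medium, resuspend at 0.5, and sample over time.
5. Confirm that starved cells turn on both colors and, in your usual medium, sporulate within 24 hours without mating. Gate out clumps, expecting to keep roughly 70–95% of cells.
6. Run mei3Δ to mark 2C arrest and mei4Δ to mark replication without spores. Make each deletion in both parents with a third marker.
7. Inspect the samples under a microscope. Dividing cells can also be 4C, and events below 2C are probably spores.

The new strain will be more uniform but may not be tightly synchronous, so rank the lots using whole time courses from independent cultures.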